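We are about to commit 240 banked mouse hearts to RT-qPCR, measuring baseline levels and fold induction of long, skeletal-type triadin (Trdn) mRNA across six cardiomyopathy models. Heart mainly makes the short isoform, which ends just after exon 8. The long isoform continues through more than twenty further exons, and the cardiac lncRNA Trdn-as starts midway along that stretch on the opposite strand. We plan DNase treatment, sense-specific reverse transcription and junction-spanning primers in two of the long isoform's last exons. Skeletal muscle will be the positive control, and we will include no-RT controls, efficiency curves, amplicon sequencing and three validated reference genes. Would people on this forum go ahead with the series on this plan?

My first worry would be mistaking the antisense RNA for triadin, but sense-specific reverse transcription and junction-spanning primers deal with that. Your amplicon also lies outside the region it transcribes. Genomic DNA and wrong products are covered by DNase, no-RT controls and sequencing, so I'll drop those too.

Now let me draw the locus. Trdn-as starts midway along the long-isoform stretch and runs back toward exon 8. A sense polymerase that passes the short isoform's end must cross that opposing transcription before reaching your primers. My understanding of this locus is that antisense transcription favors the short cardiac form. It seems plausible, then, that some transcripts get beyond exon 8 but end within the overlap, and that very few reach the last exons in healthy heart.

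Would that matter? It would, because when complete message is scarce, any other RNA carrying those last exons could dominate the signal. My drawing shows a possible source. The start of Trdn-as is an active cardiac promoter, and mammalian promoters often fire in both directions. A divergent transcript would run toward your primers on the sense strand, meeting splice sites and a polyadenylation signal that could stabilize it.

That RNA would pass sense-specific reverse transcription and give exactly the expected junction and sequence. Skeletal muscle, rich in authentic message, would reveal nothing wrong. The map doesn't prove that this RNA exists, but none of your controls excludes it, and a steady contribution would inflate the baseline and understate induction.

So I would redesign before using the 240 hearts. Put the forward primer in the shared sequence of exon 8 and the reverse in the first skeletal-specific exons, around 9 to 10, with a matching sense-specific RT primer. Neither the short isoform nor an internally initiated RNA has that junction.

First run both assays on a few hearts, calibrated to skeletal muscle, where a large distal excess would point to internal initiation. Since the upstream junction can also count transcripts that end partway, confirm with long-range PCR before calling any induced message full length.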